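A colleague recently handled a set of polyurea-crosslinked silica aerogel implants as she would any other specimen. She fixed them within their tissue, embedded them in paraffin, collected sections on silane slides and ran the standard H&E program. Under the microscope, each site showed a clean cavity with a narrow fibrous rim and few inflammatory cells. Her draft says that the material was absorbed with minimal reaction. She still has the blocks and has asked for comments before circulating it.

These slides cannot support that conclusion. A cavity is what one should expect on silane even when the implant is fully intact, because this aerogel comes through processing and sectioning but easily lifts off early in the stain. The quiet rim is also uncertain, since attached cells may have left with it.

She should recut the blocks at 5 µm onto glass coated with egg albumin, which can keep the aerogel attached through H&E and coverslipping. Switching to Superfrost or poly-L-lysine would invite the same loss. The advice rests on little published work, so she should begin with one recut and a slice of unimplanted material, confirming that aerogel is there before the wax is removed and still there once the coverslip is on. Her retrieval notes and the block faces will also help show whether the implants were present all along.

If recutting proves impossible, she can report on the surrounding tissue, marking the cavity and any damaged interface as unassessable. The claim of absorption should come out unless independent evidence supports it.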